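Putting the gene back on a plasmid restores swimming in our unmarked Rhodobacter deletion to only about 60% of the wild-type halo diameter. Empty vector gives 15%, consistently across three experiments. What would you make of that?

I'd call that real, partial complementation. Going from 15% to 60% reproducibly shows that losing the gene causes much of the defect, and plasmids often fall short of full rescue. I'd consider these explanations for the gap, in order:

1. The expression level is wrong. Flagellar and chemotaxis proteins are sensitive to dose and timing, so too much can be as bad as too little. Use the native promoter, or titrate an inducible vector such as pIND4. Remove any tag, which could reduce activity.
2. The plasmid is a burden or is being lost. Antibiotic can slow halo expansion, so the fair reference is wild type with empty vector on the same plate. If you run without selection, compare colony counts from the halo with and without antibiotic.
3. The deletion affects a neighbour. Even an unmarked deletion can remove an internal promoter or the next gene's ribosome binding site. Check the junction and downstream transcript levels, then try complementing with the downstream genes included.
4. The strain has a second mutation. Test an independent deletion clone, and sequence the genome if the two differ.

The quickest test is to compare wild type and mutant, each with empty vector and the complementing plasmid, spotted at equal density on the same soft agar plate. If the gene shrinks the wild-type halo, suspect overexpression. If empty vector alone brings wild type down to the rescued level, your rescue is effectively complete. If wild type is unaffected, look at underexpression or the last two causes.

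Check growth rates and watch the cells swim too, because halo size also reflects growth and chemotaxis. A mixture of normal swimmers and nonmotile cells, beyond what wild type shows, suggests plasmid loss or uneven expression.

To claim that the gene is needed for normal swimming, your data are generally enough, reported as partial rescue. If you need to compare subtle variants, put them back at the native locus.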